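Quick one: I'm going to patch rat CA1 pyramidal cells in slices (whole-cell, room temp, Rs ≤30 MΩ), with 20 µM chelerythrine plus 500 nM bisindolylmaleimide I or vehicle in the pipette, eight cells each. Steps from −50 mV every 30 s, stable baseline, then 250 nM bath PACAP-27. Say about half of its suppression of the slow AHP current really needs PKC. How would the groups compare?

The comparison depends on the inhibitors reaching PKC before the peptide acts. Both are small molecules that should reach the soma and proximal dendrites within minutes, even through 30 MΩ. Cellular ATP weakens competition by bisindolylmaleimide, but chelerythrine is present at a conventional working concentration and acts differently. Hiding the contribution would require both to be largely ineffective, which is unlikely after roughly 15 minutes of dialysis and baseline. Partial inhibition would merely narrow the gap.

The groups could also differ in starting current or rundown because of the inhibitors themselves. Normalising each cell to its baseline cancels a steady amplitude difference, though not continuing drift. However, drift large enough to erase a halved response would amount to tens of percent during the application and should already be evident in the baseline. Vehicle, temperature and stimulation are shared.

PACAP should therefore suppress the current in both groups, but by about half as much with the inhibitors. If vehicle cells lose 70%, for example, inhibitor cells should lose roughly 35%, leaving 30% and 65% of baseline respectively. The remaining suppression would represent the PKC-independent component.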